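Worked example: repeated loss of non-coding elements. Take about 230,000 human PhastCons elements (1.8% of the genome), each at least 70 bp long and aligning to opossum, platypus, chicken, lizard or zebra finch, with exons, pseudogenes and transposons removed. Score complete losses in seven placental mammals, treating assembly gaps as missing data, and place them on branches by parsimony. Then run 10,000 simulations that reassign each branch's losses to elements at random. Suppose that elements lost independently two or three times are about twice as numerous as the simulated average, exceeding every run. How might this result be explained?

An element faces two hurdles on its way to being lost. A germline deletion, or accumulated mutation, must erase it, and the animals carrying that change must leave descendants. An embryo missing an enhancer used in several organs may die, whereas one missing a redundant or narrowly used enhancer may develop normally. A short element in a deletion-prone region is also easier to remove completely. Separate lineages inherit much the same element in much the same setting, so they inherit similar odds of losing it.

The simulation preserves each branch's total but gives every element equal odds. When losses are rare, the chance of two scales with the square of an element's loss rate, so variation among elements multiplies double losses by roughly one plus the squared coefficient of variation. A twofold excess would arise if half the elements were indispensable and the rest equally losable. That much variation is entirely plausible, so adaptive convergence is not required.

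Another possibility is that some elements were never functional and are merely slowly evolving neutral DNA. As a rough calculation, a 1% contaminant would need to supply over a tenth of all losses to explain the excess. However, neutral sequence accumulates substitutions and deletions every generation, and is very unlikely both to score as conserved over at least 70 bp and to remain alignable across roughly 160 to 320 million years of separation. An ancient functional element whose constraint later relaxed is a likelier source of losses. Missing sequence could also mimic loss, but treating assembly gaps as unknown removes the main route to that error.

The likeliest explanation is therefore a real concentration of losses in a subset of elements that are more dispensable or more easily deleted. Repeatedly lost elements should tend to be shorter, less constrained and less pleiotropic. Repeating the shuffle within classes matched for length, conservation and local deletion rate would show how much those measurable properties explain.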